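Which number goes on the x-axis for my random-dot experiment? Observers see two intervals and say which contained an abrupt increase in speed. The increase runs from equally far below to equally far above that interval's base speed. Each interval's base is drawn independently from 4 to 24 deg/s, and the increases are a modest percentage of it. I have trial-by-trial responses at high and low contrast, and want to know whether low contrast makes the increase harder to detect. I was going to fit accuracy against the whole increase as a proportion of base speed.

Use the whole increase, as you planned.

There is a similar design in which that choice misleads. When both intervals share a base V, and one steps from V − d to V + d, people can simply choose whichever ends faster. That cue has size d, so setting 2d beside an ordinary discrimination threshold makes such a person appear twice as bad. The comparable score there is (v_end − V)/V.

You draw the two bases independently over a sixfold range. Which interval ends faster depends almost entirely on that draw, and the same goes for which starts slower. To do well, observers have to detect the change within an interval, so its full size is the relevant quantity.

1. For every trial, compute (speed after − speed before)/base speed, using the changing interval's own base.
2. Fit proportion correct against that value for each observer at each contrast, with chance fixed at 50%.
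3. Take all thresholds at one accuracy, such as 75%.
4. Divide each observer's low-contrast threshold by their high-contrast threshold. Average the log ratios, calculate a confidence interval across observers, and transform back. An interval entirely above 1 indicates that low contrast makes the increase harder to detect.
5. In your report, give the range of bases and state that threshold means the full increase divided by the base speed.

If a reviewer asks whether the range was wide enough, apply the rule "choose the higher final speed" to your saved stimulus list, and then do the same with "choose the lower initial speed". Around threshold, both should score close to chance and well short of your criterion. This needs no new observers, and it documents why the ordinary analysis suits your design.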